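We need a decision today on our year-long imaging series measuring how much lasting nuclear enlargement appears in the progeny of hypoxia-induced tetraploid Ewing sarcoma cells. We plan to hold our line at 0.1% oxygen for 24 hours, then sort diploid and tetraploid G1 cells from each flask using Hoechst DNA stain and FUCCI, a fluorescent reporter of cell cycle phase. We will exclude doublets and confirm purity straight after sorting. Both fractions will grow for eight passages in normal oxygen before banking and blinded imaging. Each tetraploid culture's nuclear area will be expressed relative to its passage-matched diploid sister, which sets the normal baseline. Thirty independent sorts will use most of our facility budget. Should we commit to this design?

Thirty sorts will give me a precise ratio, so I need to know whether that ratio measures what I want. Could the tetraploid gate really contain diploid cells in G2, or pairs stuck together? FUCCI, doublet exclusion and the purity check deal with those. Could Hoechst, sorting or time in culture create the difference? Both fractions receive the same handling and passage number, and imaging is blinded, so those are weak objections.

The tetraploids might shed chromosomes or be overtaken by a few diploids. That would affect my explanation of the result, but chromosome loss is part of the fate I am measuring, and the purity check limits contamination, even if it cannot abolish it.

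That leaves the denominator. I am calling the diploid sister normal, yet it spent the same day at 0.1% oxygen. Being diploid at the sort only tells me its DNA content at that moment. Severe hypoxia and reoxygenation can cause replication stress and DNA damage, so these cells could later fail mitosis or leave descendants with enlarged nuclei. Eight passages could clear such cells or let them become established, and nothing in my design tells me which.

Would it matter much? If tetraploid progeny were 60% larger than normal and diploid progeny 30% larger, I would report about 23% enlargement. If both were equally enlarged, I would report complete recovery. More sorts would only tighten the wrong estimate, and checking ploidy at the end would miss enlargement without a DNA change. I cannot say that the diploids will shift, but lasting effects after hypoxia are the premise of the project, so I can hardly assume they are exempt.

I am confident enough to reject the design as written. I will split each starting culture before hypoxia and carry a never-hypoxic diploid G1 fraction through identical staining, sorting, eight passages and imaging. That becomes the normal baseline for both exposed fractions, with the sister ratio retained as a secondary comparison. I will commit today to about twenty such three-arm replicates, trimming further if sorting costs require it.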